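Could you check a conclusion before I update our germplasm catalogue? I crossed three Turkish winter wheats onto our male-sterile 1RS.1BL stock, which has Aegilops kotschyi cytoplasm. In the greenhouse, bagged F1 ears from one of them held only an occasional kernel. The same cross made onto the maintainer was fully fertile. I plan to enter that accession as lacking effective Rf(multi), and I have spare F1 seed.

Seed set in this cytoplasm can climb from almost zero in the F1 to normal in the first backcross, with the same single copy of Rf(multi). Your entry would therefore be premature, despite the fertile control.

Sow the spare seed and pollinate those plants with your maintainer. Keep marker-confirmed 1B + 1RS.1BL progeny, bag their ears, and score them against a known one-copy restorer. They will probably reach about 2 kernels per spikelet, showing a functional allele, although few accessions support that expectation. Otherwise, backcross again and try a second tester before recording absence.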